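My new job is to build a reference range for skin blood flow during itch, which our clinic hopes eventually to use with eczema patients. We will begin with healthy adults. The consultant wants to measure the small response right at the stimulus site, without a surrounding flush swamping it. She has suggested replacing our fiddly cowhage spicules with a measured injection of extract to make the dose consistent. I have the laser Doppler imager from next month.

That swap would change more than dose consistency. Spicules keep the response to roughly a square centimetre, while extract from a syringe can flush over ten. The likely reason, though unproven, is that fluid reaches deeper mechano-insensitive C-fibres. Our local signal would be buried.

I can still give her a measured dose by using β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, dissolved in synthetic interstitial fluid at pH 7.4. I was tempted to drop BAM8-22 because it can release histamine, but at this strength I expect only a small patch of erythema.

My pilot will use 50 µL intracutaneous injections at separate volar forearm sites, 10 minutes or more apart, alongside vehicle and histamine. I will compare scans at 1.5 and 3.5 minutes with baseline, turn the above-noise pixel count into an area and keep the maximum. Anything spreading well past 1 cm², or itching less than 1 out of 10, gets reviewed. The modest evidence covers only healthy skin, so eczema will need its own validation.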